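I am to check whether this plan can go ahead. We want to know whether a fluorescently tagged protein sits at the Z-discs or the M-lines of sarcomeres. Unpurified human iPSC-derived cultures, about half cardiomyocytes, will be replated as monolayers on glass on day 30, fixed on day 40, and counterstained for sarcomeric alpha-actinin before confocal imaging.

The obvious worry is scoring non-myocytes, but the striated counterstain identifies the right cells.

What catches my eye is the long holding period, since earlier living conditions can colour a later test. Mice housed alone before watching others receive shocks can subsequently learn fear less well, for no known reason.

My cells will be past the point, near day 20, when they become poor at rebuilding a conducting sheet. For mapping, I would replate on days 12–18 and wait at least 10 days. These may well form badly connected clusters.

Could that change my answer? Such cells can still have normal sarcomeres, and a gap between clusters won't turn a Z-disc into an M-line. The plan is ready. I'll replate on day 30, fix on day 40, and see whether the tag lies on the actinin stripes or between them.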